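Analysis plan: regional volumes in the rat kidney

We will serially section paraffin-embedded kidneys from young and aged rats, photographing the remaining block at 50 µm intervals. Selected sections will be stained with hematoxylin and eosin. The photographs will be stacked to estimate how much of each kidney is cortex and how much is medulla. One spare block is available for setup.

Illumination will be tuned first, because translucent wax exposes deeper tissue to a face-on camera. Lamp and camera will face each other at Brewster's angle, roughly 57° from normal, with a polarizer transmitting the s-polarized reflection. Since exact alignment emphasizes blade marks over anatomy, we will lift only the lamp a few degrees and re-aim it. Among several offsets, we will lock the clearest with negligible show-through, tolerating leftover streaks. Intensity thresholds will be set afterward, as regional brightness may reverse. Support comes only from qualitative brain observations, so stained sections must confirm the kidney boundaries.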